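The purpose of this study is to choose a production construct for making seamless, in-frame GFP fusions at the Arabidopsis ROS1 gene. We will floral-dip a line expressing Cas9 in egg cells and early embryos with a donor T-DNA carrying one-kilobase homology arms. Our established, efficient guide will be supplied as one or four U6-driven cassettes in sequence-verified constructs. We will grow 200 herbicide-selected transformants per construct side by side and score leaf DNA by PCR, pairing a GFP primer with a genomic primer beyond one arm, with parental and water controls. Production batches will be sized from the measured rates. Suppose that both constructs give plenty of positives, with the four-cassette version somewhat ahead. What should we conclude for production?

A positive in this PCR tells you that GFP is joined to ROS1 flanking DNA on one side, so the question is how many kinds of plant can give that band. Random T-DNA insertions should not, because your genomic primer lies outside the donor. Incomplete PCR products could anneal through the shared arm and mimic a junction, which parental and water controls would miss, but that should mostly give weak, erratic bands.

Sampling noise matters for the ranking. If, for illustration, you scored 20 and 28 positives out of 200, the gap would be four percentage points with a standard error of about three. A modest lead could easily be chance. Leaf positives could also be somatic sectors that never reach the seed, although Cas9 expression in eggs and early embryos favors early, heritable events and makes this a smaller concern.

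The larger risk comes from repair itself. The two ends of a break can be resolved differently, one by homologous recombination and the other by end joining, which is very active in plants. That leaves one perfect junction, with a deletion, duplication or extra T-DNA at the other. The donor can also copy flanking sequence from ROS1 and then integrate elsewhere. Both outcomes give exactly your band. Since your guide already cuts efficiently, extra cassettes could add such events without adding seamless ones (findings on this vary from lab to lab), so you cannot assume the same usable fraction for both constructs.

I would therefore conclude only that both constructs yield candidates, and would neither choose four cassettes nor size batches from these rates. I am confident that the assay cannot establish seamless targeting, though unsure how much it will overcount. Take the positives through PCR with genomic primers outside both arms and sequence the full insertion allele, then confirm transmission to progeny. Base production on the rate of precise, inherited fusions per transformant, keeping the simpler construct if the two remain indistinguishable.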